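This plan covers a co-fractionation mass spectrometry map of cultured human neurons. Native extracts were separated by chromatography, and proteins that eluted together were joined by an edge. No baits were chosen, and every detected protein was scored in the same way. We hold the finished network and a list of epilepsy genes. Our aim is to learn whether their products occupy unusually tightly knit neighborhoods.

The standard test compares clustering with that of random proteins, perhaps of equal degree, but it confuses disease with function. Epilepsy genes favor particular processes, and proteins working in complexes cluster whether or not they cause illness. Bait-free measurement and degree matching both leave that difference intact.

We will therefore match controls on function. We will select several dozen broad Gene Ontology process terms, including ancestor annotations and omitting electronic or interaction-derived evidence. The pool will contain annotated network proteins unconnected to epilepsy or related disorders.

Because proteins carry several terms at once, we will match whole sets. Starting with a random set the size of ours, we will try random single replacements, keeping only those that lower the sum of squared differences in term counts. Each run ends at zero or 100,000 proposals, and 1,000 independent runs form the null.

After checking convergence, fit and overlap, we will report clustering quartiles against matched and unmatched sets. Evidence from broad disease lists cannot predict the outcome for epilepsy, so these two comparisons will measure it.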